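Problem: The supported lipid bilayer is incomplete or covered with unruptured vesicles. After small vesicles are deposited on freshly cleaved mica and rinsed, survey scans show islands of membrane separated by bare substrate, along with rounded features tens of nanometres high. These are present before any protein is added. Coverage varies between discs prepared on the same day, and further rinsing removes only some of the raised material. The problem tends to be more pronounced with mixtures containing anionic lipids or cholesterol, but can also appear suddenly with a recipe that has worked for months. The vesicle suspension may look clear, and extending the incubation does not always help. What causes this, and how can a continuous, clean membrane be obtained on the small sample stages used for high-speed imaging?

The likeliest cause is that vesicles adsorb but fail to rupture. Anionic lipids are repelled by mica and cholesterol stiffens the membrane, so longer incubation alone achieves little.

- If adhesion is weak, deposit 0.1 to 0.5 mg/mL lipid in buffer containing 150 mM NaCl and 2 to 5 mM calcium or magnesium chloride. Add the divalent salt just before use to limit aggregation.
- Large or aged vesicles can look clear yet fuse poorly. Sonicate a fresh batch, or extrude through 50 nm pores, and spin out debris. Replace the lipid stock if a reliable recipe suddenly fails.
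- Cold membranes resist spreading. Incubate for 15 to 30 minutes, at least 10 °C above the highest lipid transition temperature, then cool slowly. Warm the stage off the scanner.
- Variation between discs suggests drying or poor mica. Keep the roughly 2 µL drop in a humid chamber, on a complete cleave free of glue.

To separate these, run fresh DOPC alongside your mixture. If both fail, suspect mica, buffer or handling. Otherwise, change the vesicles or fusion conditions.

Rinse with five to ten 20 µL exchanges, never exposing the surface to air. For stubborn vesicles, try a brief water rinse as an osmotic shock, followed by a second deposition. Confirm coverage by finding a defect about 4 nm deep or a breakthrough in a force curve, since bare mica also looks flat.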